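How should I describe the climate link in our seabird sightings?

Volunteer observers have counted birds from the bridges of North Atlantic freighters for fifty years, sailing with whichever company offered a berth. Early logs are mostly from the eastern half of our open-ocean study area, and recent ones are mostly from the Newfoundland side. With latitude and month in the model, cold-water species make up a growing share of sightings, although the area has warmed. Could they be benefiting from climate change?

Your effort moved west, toward water that is colder at the same latitude. Neither of your covariates removes that change. The resulting bias is roughly the temperature gradient times the rate of movement. For illustration, fifteen degrees of longitude at 0.1°C per degree over fifty years gives −0.03°C per year, enough to reverse typical regional warming. Your observers may have sailed through progressively cooler water in a warming ocean.

To find out, take a single sea temperature grid and fit temperature = month effect + a × centered latitude + b × year + error twice. Use the cells and months with watches first, aggregated and weighted like the bird data, and then the whole area in every month. Compare the year coefficients with their intervals.

If they diverge, repeat the temperature and bird models on cells watched throughout the record. Unless that resolves things, describe a change along the voyages and leave out any benefit from warming, because you may be visiting a different bird community. Direct evidence for this problem is sparse and comes from plankton sampling, so let your own two fits decide.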